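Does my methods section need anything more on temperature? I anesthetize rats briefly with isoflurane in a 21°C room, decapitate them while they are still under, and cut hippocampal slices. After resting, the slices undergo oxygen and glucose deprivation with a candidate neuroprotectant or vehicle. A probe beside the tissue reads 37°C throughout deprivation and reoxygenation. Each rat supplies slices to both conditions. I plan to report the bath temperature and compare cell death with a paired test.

Best answer: Your plan is fine. Isoflurane causes trouble in survival experiments, where rats wake in cool cages with impaired thermoregulation and can lose a few degrees while brain injury is developing. Your rats never wake, and the injury takes place in a bath whose temperature you measure, so that recovery dip cannot occur.

Report the anesthetic, the slicing conditions and the bath temperature. Average the slices within each condition for each rat, run the paired test on those averages, and give the mean difference with its confidence interval.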